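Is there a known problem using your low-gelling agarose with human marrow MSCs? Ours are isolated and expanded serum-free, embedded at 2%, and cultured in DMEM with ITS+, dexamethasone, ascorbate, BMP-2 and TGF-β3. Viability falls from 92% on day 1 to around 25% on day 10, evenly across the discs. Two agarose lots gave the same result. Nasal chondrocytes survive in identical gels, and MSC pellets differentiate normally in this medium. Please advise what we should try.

The likeliest cause is the medium. Serum-free-expanded marrow MSCs can die in agarose in an ITS medium that supports both pellets and embedded chondrocytes, so neither control rules it out. Loss of cell contact and anchorage may contribute, as agarose has no attachment sites. With two lots behaving alike, good day 1 viability and uniform death, a faulty batch, heat damage and poor diffusion are all unlikely.

We suggest first adding 5% of your defined expansion medium to the induction medium, from casting and at every feed. With SPE-IV, this can preserve viability while still permitting differentiation. Treat 5% as a starting point, and titrate around it for other media. The protective ingredient is unknown, so do not assume the albumin in ITS+ replaces it. Also check that your DMEM contains high glucose and 1 mM pyruvate, add 40 µg/mL proline, and use ascorbate-2-phosphate at 50 µg/mL, since plain ascorbic acid can generate peroxide.

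The second option is to provide attachment by blending neutralised collagen I into the gel at 0.5 to 1 mg/mL, keeping the final agarose at 2%. Keep the collagen cold until just before use, mix it with the cells and agarose at about 37°C, and cast promptly. If the gel must remain pure agarose, embed aggregates of 50 to 200 cells formed overnight in microwells. Aim for 10 to 20 million cells/mL either way, as sparse cultures tend to fare worse.

In one experiment, compare your current conditions with the 5% supplement, collagen blend and aggregates, adding cells given a final passage in 10% FBS if permitted. Measure viability in undigested gels and DNA per disc on days 1, 5 and 10. Rescue by the supplement suggests missing soluble support, rescue by collagen or aggregates supports loss of anchorage, and rescue by FBS implicates the expansion conditions. Check GAG and collagen II staining at day 21 in the best condition, because better survival does not guarantee chondrogenesis. The collagen may still be intracellular then, so absent matrix alone does not mean failure.

If survival remains poor, fibrin or RGD-modified alginate would be a better next step than a third agarose lot.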